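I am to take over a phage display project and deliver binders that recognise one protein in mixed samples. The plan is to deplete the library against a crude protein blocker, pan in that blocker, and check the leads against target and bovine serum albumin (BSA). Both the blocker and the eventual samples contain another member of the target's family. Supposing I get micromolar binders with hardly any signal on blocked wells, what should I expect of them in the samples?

The natural first move is to compare target with BSA and trust depletion to have dealt with the relative. But depletion removes only some binders, and only those that recognise the forms presented. BSA tells me nothing about a family resemblance it doesn't share.

I should be ready for anything from a clear preference for the target to roughly equal binding to the relative. Both occur among lysozyme binders on an oligomer-prone scaffold, panned in milk and tested on immobilised, calcium-depleted α-lactalbumin. Nobody knows why they survive selection. For my system this is a risk to measure, and low background isn't an established way to predict it.

First I need to identify the target's closest relatives in the blocker and samples, and get them purified in the form the binder will meet.

Then comes the essential experiment, which is every lead against target, relative and BSA side by side. By surface plasmon resonance, I'll flow 0.078–10 µM binder over each immobilised protein. I'll run the unselected scaffold over the same panel at up to 10 µM to see whether any binding was inherited. I must compare the two affinities clone by clone, since one lead can't speak for the others.

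Because the job depends on selectivity, I also need a competition ELISA on target-coated wells, using a blocker free of the relative. I'll pre-incubate subsaturating binder with buffer, soluble target, BSA or native relative titrated to about 100 µM. If the relative competes and BSA doesn't, cross-reactivity is confirmed. If only target competes, selectivity is supported. If even target fails, I'll suspect binding to plastic or adsorbed protein.

I'll keep whichever clones discriminate well enough against the form in our samples. Should none qualify, I'll first try another blocker plus counter-selection with the purified relative, and measure again before handing anything over.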